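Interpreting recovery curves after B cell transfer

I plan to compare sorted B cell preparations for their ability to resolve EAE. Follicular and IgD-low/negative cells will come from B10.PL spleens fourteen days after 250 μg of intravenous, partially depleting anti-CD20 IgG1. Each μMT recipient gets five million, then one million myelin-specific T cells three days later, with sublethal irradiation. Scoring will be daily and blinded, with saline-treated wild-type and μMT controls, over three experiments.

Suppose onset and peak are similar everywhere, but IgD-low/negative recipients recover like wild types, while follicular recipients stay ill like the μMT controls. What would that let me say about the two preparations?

If this misled me despite good controls, I would suspect unequal B cell survival, which clinical scores cannot reveal. Follicular cells might carry bound anti-CD20 and be cleared, or tolerate irradiation less well if it follows their transfer. Explaining complete failure would require a large, selective loss. Both preparations have already survived two weeks of antibody exposure, washing removes free antibody, and recipients share the same irradiation, so I consider that less likely than a functional difference. Counting donor cells in recipients would check it.

I also wonder whether anti-CD20 changed the survivors. Both preparations come from the same treated spleens, so exposure alone does not explain their difference. It matters if I claim that untreated mice contain equally active cells, which needs untreated donors.

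I could therefore say that, at five million cells, the IgD-low/negative preparation is sufficient to restore wild-type-like recovery in μMT mice, whereas the follicular preparation gives no detectable benefit. Similar onset and peak point to an effect on resolution, with disease induction intact. I would state the donor treatment and leave open the mechanism and which cells within the IgD-low/negative gate are responsible.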